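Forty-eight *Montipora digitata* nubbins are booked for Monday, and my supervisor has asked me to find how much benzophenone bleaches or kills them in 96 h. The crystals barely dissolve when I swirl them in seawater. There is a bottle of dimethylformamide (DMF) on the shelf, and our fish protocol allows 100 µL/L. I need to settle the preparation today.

I'll leave that bottle alone. Even below the fish allowance, DMF can make this coral push out its gut filaments, while a control judged on death, tissue loss, bleaching and photosynthesis would still pass.

Instead, I'll start excess crystals stirring in seawater on Friday, in glass at test temperature. On Monday I'll allow an hour's settling, withdraw the central 80%, dilute it and sample for analysis.

My fallback is DMF at 6 µL/L or less. With evidence from only one clone, no dose is proven safe, so I'd score filament ejection in solvent and seawater controls.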